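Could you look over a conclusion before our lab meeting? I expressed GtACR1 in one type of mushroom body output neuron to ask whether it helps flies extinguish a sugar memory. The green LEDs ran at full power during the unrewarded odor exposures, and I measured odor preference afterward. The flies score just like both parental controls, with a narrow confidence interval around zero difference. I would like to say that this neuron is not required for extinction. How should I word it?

Writing "not required" now could dismiss a neuron that contributes. A silencing phenotype can be present in dim light and vanish at full power, and your narrow interval describes only the dose you used. More flies at that dose would leave the question open.

Repeat the experiment at 1, 5, 20 and 100 percent power, with both parental controls at every level, since light itself can alter behavior. Keep the timing fixed, illuminate only the unrewarded exposures, measure irradiance where the flies stand, and check that they walk normally.

At each level, subtract the control mean from the experimental mean and give a confidence interval, correcting for multiple comparisons. Test the genotype-by-dose interaction before claiming that levels differ. If a dim setting works, confirm it in fresh flies, which would support a contribution under those conditions.

Evidence for such lost effects is limited, so your null may well hold. For the meeting, write: "No effect was detected at full power, and a contribution remains possible." Save "not required" for negligible effects throughout the series with verified inhibition.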